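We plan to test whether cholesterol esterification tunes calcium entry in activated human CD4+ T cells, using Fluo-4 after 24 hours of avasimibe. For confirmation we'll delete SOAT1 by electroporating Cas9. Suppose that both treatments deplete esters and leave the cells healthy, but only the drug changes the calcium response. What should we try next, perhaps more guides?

When two interventions remove the same product but have different consequences, ask what else one of them does. A small molecule can affect enzymes that deleting its target leaves working, and better editing won't reproduce that.

Avasimibe also lowers glucosylceramide synthase activity in these cells, with a gain of plasma membrane ceramide and a loss of hexosylceramide. That could explain the mismatch, though its effect on calcium needs testing. You might otherwise discard a truthful knockout result.

Measure both lipids in the treated and edited cells. Then record calcium with vehicle, avasimibe, the selective synthase inhibitor eliglustat, and pactimibe, which spares the synthase, dosed for similar ester depletion without toxicity. Resemblance to D-PDMP wouldn't settle it, since that synthase inhibitor has other actions too. If eliglustat mimics avasimibe and pactimibe doesn't, aim your next guides at the synthase gene, UGCG.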